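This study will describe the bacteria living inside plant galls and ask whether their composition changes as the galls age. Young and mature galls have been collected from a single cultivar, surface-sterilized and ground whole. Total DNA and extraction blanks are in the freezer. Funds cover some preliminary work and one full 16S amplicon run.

General primers would mostly return plant organelle reads, and discarding those afterward would leave little data. We will therefore first sequence a pilot using the chloroplast-discriminating V5–V7 primers 799F/1193R, excising the bacterial band from below the mitochondrial product. Classified reads will give f, the bacterial count divided by the total. Laboratories get mixed results, from almost no host reads to over nine-tenths, so our own tissue must decide the protocol.

If host reads are scarce, we will proceed unchanged. Otherwise, we will design blocking oligos against the rRNA genes of whichever organelles appear. Each will match our host exactly, match bacteria poorly, melt above the primers and carry a 3′ C3 spacer. They will enter the first PCR, with size selection retained. Blocking both organelles can enrich gall bacteria roughly twentyfold.

We will sequence about three extracts with and without blockers, plus a blank, checking f and lost taxa at equal depth. All samples will then receive one protocol and at least D/f filtered reads, using the rarefaction plateau D and our lowest f.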